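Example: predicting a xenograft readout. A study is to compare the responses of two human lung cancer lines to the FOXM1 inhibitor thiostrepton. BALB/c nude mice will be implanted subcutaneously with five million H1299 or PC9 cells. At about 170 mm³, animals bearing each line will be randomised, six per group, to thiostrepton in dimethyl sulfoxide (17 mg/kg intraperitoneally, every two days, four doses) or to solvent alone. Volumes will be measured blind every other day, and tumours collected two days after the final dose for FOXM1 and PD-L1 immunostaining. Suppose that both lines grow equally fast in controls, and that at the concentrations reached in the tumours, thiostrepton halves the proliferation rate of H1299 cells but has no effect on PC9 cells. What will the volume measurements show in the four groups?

Let's start with what caliper measurements rely on. The method was built for solid subcutaneous tumours whose bulk tracks cell number, and both lines form such masses. Nude mice lack the T cells needed for a PD-L1-mediated response, but we are predicting a direct effect on proliferation, which needs none.

Could general toxicity from repeated injections slow growth and mimic that effect? We would need substantial wasting or illness to rival a halving of proliferation, and that is unlikely over four doses and eight days. Both arms receive the solvent, and drug-induced illness should slow PC9 tumours too, so we would see it there and in the body weights.

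So we expect the two control groups and the treated PC9 group to follow essentially the same rising curve, while treated H1299 tumours keep growing, but more slowly. As a rough illustration, if controls double every four days and cell loss is small, those three groups go from 170 to about 680 mm³ by day eight, while treated H1299 tumours reach about 340 mm³. We should see growth inhibition in H1299 alone, without regression.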